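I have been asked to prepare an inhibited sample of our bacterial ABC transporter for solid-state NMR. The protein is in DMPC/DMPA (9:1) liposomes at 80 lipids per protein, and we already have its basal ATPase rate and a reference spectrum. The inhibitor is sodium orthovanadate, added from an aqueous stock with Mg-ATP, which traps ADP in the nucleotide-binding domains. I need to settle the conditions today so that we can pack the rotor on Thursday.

Do I have any reason to change the lipids? I would if this were a hydrophobic compound that had to travel through the bilayer to its pocket. Such a compound can need something like thirty times the dose in DMPC/DMPA that it needs in native-like POPE/POPG, possibly because it penetrates poorly. The evidence for that is narrow, but I would titrate in both mixtures before trusting a modest excess.

Vanadate, though, is a water-soluble anion, and the nucleotide-binding domains stand out in the buffer. It never has to partition among the acyl chains to bind, so a second lipid series has no purpose here. I will keep DMPC/DMPA and the reference spectrum that goes with it.

That leaves the usual procedure. I will titrate vanadate on small aliquots with Mg-ATP, normalize ATPase activity to a vanadate-free control, and choose a concentration on the plateau of inhibition. Then I will trap the main batch under those conditions, assay a little of it to confirm inhibition, and pellet the rest for Thursday.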